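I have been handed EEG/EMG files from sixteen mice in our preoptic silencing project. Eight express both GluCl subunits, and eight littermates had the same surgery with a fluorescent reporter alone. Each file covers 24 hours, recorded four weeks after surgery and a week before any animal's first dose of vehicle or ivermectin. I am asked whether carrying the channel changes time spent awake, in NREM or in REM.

With GluCl, my concern would be that ivermectin at 10 mg/kg intraperitoneally can itself add wakefulness and reduce NREM and REM, which resembles silencing sleep-promoting cells. That requires the drug to have been given, though, and these files all predate dosing. It cannot explain any difference here, so the ordinary comparison between groups answers the question. I will score the files blind, total each state by light and dark phase, and report the group differences with confidence intervals, counting each mouse as one independent animal.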